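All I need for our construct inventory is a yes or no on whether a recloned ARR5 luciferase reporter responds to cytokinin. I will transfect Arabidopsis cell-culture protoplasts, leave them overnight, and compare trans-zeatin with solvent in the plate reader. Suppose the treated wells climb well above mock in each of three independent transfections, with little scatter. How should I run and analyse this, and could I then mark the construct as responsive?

Yes, that result would settle it. An overnight rest causes trouble when someone wants to interpret a flat curve or gauge the strength of a response. With ARR5p::LUCm3 in protoplasts from a dark-grown culture, it is known to increase the light while removing most of the induction over background. Those jobs call for a 6-hour rest, followed by luciferin and then hormone an hour later.

In the case you describe, however, induction is clear and reproducible, and you only want to know that it exists. Dampening can hide a real response, but it cannot manufacture one. Go ahead on your usual schedule.

1. Carry out the three transfections at about 25°C with equal total DNA, wash the cells, and leave them overnight.
2. Distribute each transfection into two solvent wells and two hormone wells, so that every comparison is between cells that took up DNA together.
3. Supply D-luciferin at a final 200 µM. Record a baseline every 5 minutes for an hour, and make sure that partner wells track each other.
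4. Bring the hormone wells to 1 µM trans-zeatin and give the others matching solvent. Resume recording immediately, for as long as 10 hours.
5. Work out the area under each trace after the addition. For each transfection, divide the mean treated area by the mean mock area to get fold induction, and subtract mock from treated to get hormone-specific activity.
6. Confirm that the ratios exceed one and the differences exceed zero by clearly more than the replicate variation.

Write the rest time beside the numbers so that nobody mistakes them for the construct's maximum response. With the separation you describe, enter it as cytokinin-responsive, without repeating the assay at a shorter rest.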